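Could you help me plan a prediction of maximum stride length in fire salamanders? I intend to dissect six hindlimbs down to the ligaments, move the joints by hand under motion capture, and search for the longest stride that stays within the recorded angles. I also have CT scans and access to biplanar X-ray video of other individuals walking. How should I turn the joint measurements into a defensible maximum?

Don't make cadaver hip extension a hard ceiling. Everyday walking has read about 20° beyond the pooled limit in at least one fire salamander, so your search could exclude a normal stride. Simply adding 20° is no better justified, since the excess might be a measurement offset.

Start by pooling your hips, after screening for leftover muscle and sparse coverage. Overlay the walking poses and compare both endpoints. Total swing can match even when the walking arc sits farther back.

Wherever extension exceeds the pool, check alignment before applying more torque. Ask a colleague to independently re-register the pelvis and redo any X-ray alignment from your scans, for that pose and the nearest cadaver pose. A gap that vanishes or is within repeat error discredits neither the stride nor the limit. If one persists, try comparing your predicted gait with entire strides from living animals.

Exclude candidates with intersecting bones, separated joints or far larger gaps. Report the longest stride inside the range, and list those needing roughly 20° more extension separately as unconfirmed.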